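An agent tested only against its absence takes credit for everything that arrives with it.

Feed concentrated acid and base into a shallow well to switch a surfactant on and off, and paired vortices appear, seemingly driven by surface tension. Yet they also form when a surfactant ingredient is left out. The feeds themselves stir the liquid, possibly through buoyancy.

Likewise, the Gal4 driver used to switch on genes in fly larval muscle can itself shrink responses to packets of transmitter, for unknown reasons. Comparison with normal larvae blames the introduced gene. In both cases, the means of delivery has effects of its own.

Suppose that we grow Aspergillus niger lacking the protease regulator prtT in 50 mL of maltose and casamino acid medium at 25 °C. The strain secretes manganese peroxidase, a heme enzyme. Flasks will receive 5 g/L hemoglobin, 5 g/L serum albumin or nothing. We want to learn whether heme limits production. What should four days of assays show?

Here too, the ingredient of interest comes inside something much larger, whose effects will be counted as its own. Heme corresponds to the surfactant or gene, and globin to the feeds or driver. Hemoglobin may well raise activity tenfold, and heme's share will tend to be overestimated.

The albumin flask seems to cover this, but albumin is a different protein, whereas the fly control can use the very same driver. In this fungus albumin can give only about a threefold gain, leaving a gap that looks like heme limitation.

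Heme-free soy protein or skim milk can reproduce the whole boost, even without prtT, while hemin, a free form of heme, may do nothing. Why protein helps is unproven, and laboratories differ, so test your strain. Add flasks with 5 g/L soy, 7.5 g/L skim milk and fresh hemin, and sample daily. Pursue heme supply only if hemin helps, alone or on top of protein.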